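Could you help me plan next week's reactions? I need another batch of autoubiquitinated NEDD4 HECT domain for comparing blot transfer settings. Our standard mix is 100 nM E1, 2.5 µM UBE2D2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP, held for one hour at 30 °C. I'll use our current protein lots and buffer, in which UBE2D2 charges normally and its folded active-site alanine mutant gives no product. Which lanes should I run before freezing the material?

The complete reaction and your usual omission lanes will do.

More is needed when someone claims transfer by an untested E2, especially with a HECT or RBR ligase. A truncated HECT ligase can make chains with an E2 variant that cannot carry ubiquitin, even while the no-E2 lane stays clean. Your pair, however, is already known to depend on the E2's cysteine with these lots and conditions, so this is a routine run.

1. Thaw the proteins on ice and make up your normal buffer, including its magnesium. Keep the concentrations you listed, since those are the conditions under which the pair is validated.

2. Assemble the main reaction without ATP. Alongside it, prepare four small controls that will lack E1, E2, ligase or ATP, replacing each missing component with its buffer.

3. Take a starting sample from the main tube. Add ATP to 5 mM in every tube except the no-ATP control, and incubate for one hour at 30 °C.

4. Stop the reactions with reducing SDS sample buffer and heat them as you normally would. Denaturing the whole batch is fine because it is destined for gels.

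5. Load equal volumes of the starting sample, the finished reaction and the four controls, and blot for ubiquitin. Probe for the ligase too, to confirm that it has shifted upward.

6. Look for a high-molecular-weight smear confined to the finished reaction. If it is weak, repeat with fresh ATP and enzyme aliquots. If a control also smears, check for carryover or a pipetting error and repeat the set.

If the complete reaction gives its usual smear and the controls do not, aliquot and freeze the batch without rerunning the mutant.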